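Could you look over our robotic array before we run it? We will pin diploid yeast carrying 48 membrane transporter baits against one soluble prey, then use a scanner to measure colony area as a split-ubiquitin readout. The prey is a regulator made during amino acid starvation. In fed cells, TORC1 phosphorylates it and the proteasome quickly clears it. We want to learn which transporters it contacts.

The instinctive way to preserve that prey is rapamycin, but protective doses can leave you no colonies to scan. Untreated agar, meanwhile, promotes its destruction and could blank the whole array.

Pin onto selective agar that inhibits the proteasome directly, using 75 µM MG-132, 0.5% DMSO and, to get the drug inside, 0.003% SDS. Duplicate the array without MG-132. Ordinary reporter yeast can grow under these conditions, so scan after three days at 30°C, comparing each bait with its negative control. The recipe is unproven for arrays, so first check growth and blot for prey stabilization.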